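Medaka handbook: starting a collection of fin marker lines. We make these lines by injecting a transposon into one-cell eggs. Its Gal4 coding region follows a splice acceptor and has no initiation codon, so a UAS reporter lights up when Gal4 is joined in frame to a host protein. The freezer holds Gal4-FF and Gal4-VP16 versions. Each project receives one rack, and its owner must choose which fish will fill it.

1. Start with Gal4-VP16. Its feared toxicity has not been evident in zebrafish trap fusions, whereas the weaker Gal4-FF can leave a small screen empty.
2. Inject any FF candidate alongside VP16, with and without transposase. The evidence comes from one zebrafish backbone, so medaka needs its own check.
3. Image matched stages with identical settings, so that brightness is comparable. Embryos without transposase should be dark.
4. Reject a dimmer vector, because extra founders may not rescue it.
5. Raise the brightest 20–30% from the chosen vector and watch their health, since tolerance may differ between species.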